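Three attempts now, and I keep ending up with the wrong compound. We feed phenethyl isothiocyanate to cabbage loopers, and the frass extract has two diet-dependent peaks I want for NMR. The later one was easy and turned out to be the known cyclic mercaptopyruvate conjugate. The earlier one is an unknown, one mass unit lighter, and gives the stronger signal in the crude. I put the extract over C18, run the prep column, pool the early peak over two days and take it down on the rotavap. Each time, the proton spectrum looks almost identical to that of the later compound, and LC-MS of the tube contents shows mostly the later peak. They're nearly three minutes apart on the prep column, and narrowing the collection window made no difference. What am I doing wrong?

Your unknown is probably turning into the known compound as you purify it. With three minutes between peaks and no improvement from a narrower window, poor separation is unlikely. Earlier and one mass unit lighter fits the 4-amino analogue, which has the same ring but retains the cysteine nitrogen. It can convert spontaneously during C18 cleanup and prep HPLC, replacing NH₂ with OH and gaining 0.984 Da. Two days in aqueous eluent followed by warm concentration would probably encourage that. Check for [M−H]− at 281.042 versus 282.026, though the identity remains a hypothesis until you have NMR.

To find the damaging step, compare the extract before and after C18, then collect one fresh peak and inject it immediately. Split the rest, leaving one portion in the eluent, rotavapping another, and neutralising a third before freezing and freeze-drying it. Compare them by LC-MS the next day. Growth of the later peak in an initially clean fraction confirms conversion.

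For the next prep, I'd skip the C18 cleanup. Freeze-dry fresh or frozen frass, extract with pure water, filter and go straight to the prep column. If something less polar co-elutes, wash the extract with dichloromethane first, checking that your target stays in the water. Acid isn't established as the cause, so let a quick stability test at pH 3, 5, 7 and 8 guide the mobile phase. If acid hurts, use plain water and acetonitrile, or 5 to 10 mM ammonium acetate near pH 7 if peak shape needs it, and locate the peak again because retention may shift. Collect on ice, and freeze each fraction immediately. Dilute acetonitrile-rich fractions with cold water so they stay frozen, and freeze-dry the same day. Expect some conversion even so.

Book the spectrometer beforehand and dissolve the sample at the last moment in DMSO-d6 from a fresh ampoule, which may also reveal NH signals. Avoid deuterated water and potentially acidic chloroform. Run the proton spectrum first, then HSQC and HMBC, and repeat the proton and LC-MS afterwards. The two compounds may have very similar proton spectra, so carbon shifts will matter, especially at C4. Spectra of the known compound in the same solvent will help you assign a mixture.

If too much still converts, try LC-SPE-NMR, though it may convert on that cartridge too. Trapping with sodium cyanoborohydride is a long shot, since the ring must open to the imine and you would simply get the cysteine conjugate. Also analyse a rapid extract of very fresh frass, because some of your known conjugate may itself form during workup, so isolating it doesn't establish transamination.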